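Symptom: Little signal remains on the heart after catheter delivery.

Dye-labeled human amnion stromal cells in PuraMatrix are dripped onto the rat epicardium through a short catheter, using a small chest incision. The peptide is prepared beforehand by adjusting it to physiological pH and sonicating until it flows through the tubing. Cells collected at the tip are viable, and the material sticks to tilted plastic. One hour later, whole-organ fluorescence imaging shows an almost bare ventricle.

Likely cause: The peptide was neutralized before delivery. Base produces compact aggregates and increases cell death. Sonication hides the problem by restoring viability, but the dispersed material does not stay on moving tissue. A cohesive coat probably has to finish assembling on the heart.

Remedy: Make a fresh batch without base. Thin 2.5% stock by sonication, then combine 29 µL with 11 µL of 36% sucrose. When the surgeon is ready, gently mix in one million cells in 40 µL of Hanks' balanced salt solution and deliver within twenty minutes. Scale up to cover the catheter's dead volume. This gives about 0.9% peptide at pH 4–5, an acidity these cells tolerate for an hour. Stay within 0.8–1.0%, because thinner gels hold poorly and 1.2% or more costs viability.

Verification: The evidence is limited, and your catheter needs its own check. Compare dead-cell staining of extruded cells with saline controls at 10 and 60 minutes. Then repeat the imaging after an hour with the chest closed. Adhesion on the bench cannot replace that test.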